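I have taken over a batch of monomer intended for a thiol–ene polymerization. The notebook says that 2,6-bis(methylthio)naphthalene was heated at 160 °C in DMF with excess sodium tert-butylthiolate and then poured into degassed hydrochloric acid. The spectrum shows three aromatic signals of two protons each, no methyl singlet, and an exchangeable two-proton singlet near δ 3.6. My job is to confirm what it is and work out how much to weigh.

A hasty verdict of sulfur loss, based on the reagent and temperature alone, would give me the wrong molecular weight. Hot thiolate can turn a 2,2′-bis(methylthio)biaryl into a dibenzothiophene, but that requires sulfurs flanking a biaryl bond. My substrate is a single naphthalene unit with no such bond. I can therefore read the spectrum normally, and the two exchangeable protons indicate naphthalene-2,6-dithiol. I will use 192.3 g/mol, weigh about 96 mg per millimole of alkene groups, and keep the remainder under nitrogen.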